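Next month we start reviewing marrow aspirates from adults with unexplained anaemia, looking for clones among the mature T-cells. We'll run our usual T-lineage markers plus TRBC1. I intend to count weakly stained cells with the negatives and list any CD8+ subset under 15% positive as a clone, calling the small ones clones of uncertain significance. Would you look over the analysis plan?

Counting weak cells as negative risks inventing clones, since TRBC1 alone often gives falsely dim subsets even in benign samples. Put anti-TRBC2 in the same tube, select suspect αβ cells by their other antigens, and collect at least 200 events. Call restriction when one isoform exceeds 85%, and reserve "clone of uncertain significance" for demonstrated restriction.

If you can't add TRBC2, ask an expert whether a distinct, independently gated population forms a single dim peak supporting clonality. Otherwise, record the subset as indeterminate and send clinically concerning cases for Vβ or gene rearrangement analysis.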